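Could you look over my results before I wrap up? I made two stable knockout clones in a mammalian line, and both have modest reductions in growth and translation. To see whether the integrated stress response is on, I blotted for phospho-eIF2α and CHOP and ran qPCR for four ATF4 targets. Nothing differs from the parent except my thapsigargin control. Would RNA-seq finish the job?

RNA-seq could share the blind spot of your other assays. Adapted cells may translate extra ATF4 with no visible change in phosphorylation or target transcripts, and your control demonstrates only that intense stress is detectable. For now, low-level activation remains possible.

First, transduce every line with an ATF4 translation reporter, using both upstream open reading frames ahead of a red protein and an identical, separate promoter for GFP. Stay under 50% transduction and use matching sort gates.

Next, compare vehicle with 24 hours of 500 nM ISRIB, and check inducibility with overnight 250 nM thapsigargin. Titrate for your line. Acquire at least 5,000 singlets per sample on each of four days, counting days as replicates.

Normalize each sample's median per-cell red/GFP to the vehicle-treated parent from that session, and verify that dimmer GFP doesn't account for any increase.

Finally, add back blue-tagged protein, comparing blue-positive cells against a tag-only control. A repeatable elevation in both clones that recedes with ISRIB and with add-back indicates activation. Detection limits are unmeasured, so a negative result still warrants caution.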